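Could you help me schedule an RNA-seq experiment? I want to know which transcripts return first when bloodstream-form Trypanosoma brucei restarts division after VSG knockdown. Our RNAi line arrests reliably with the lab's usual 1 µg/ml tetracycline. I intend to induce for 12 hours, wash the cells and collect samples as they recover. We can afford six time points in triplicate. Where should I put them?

Switch to doxycycline at the lowest fully arresting dose before choosing times. Your tetracycline dose is probably hundreds of times too high, so carryover could make your samples track inducer clearance. Titrate around 300 pg/ml, from 0.03 to 3 ng/ml, and keep the lowest concentration that matches your usual arrest in every repeat. Although potent, doxycycline this dilute washes out well enough for recovery. Tetracycline needs about 2 ng/ml and seems less reproducible, on limited evidence. Then follow a pilot washout for three days and place your samples around the return of growth.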